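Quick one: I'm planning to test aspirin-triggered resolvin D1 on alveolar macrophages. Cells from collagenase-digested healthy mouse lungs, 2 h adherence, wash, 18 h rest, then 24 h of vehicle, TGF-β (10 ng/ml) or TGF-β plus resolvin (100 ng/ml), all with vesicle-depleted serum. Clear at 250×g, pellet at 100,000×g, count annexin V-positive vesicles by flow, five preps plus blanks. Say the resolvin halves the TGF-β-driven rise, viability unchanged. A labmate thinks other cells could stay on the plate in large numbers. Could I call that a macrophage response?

Let's count what goes onto the plate. A digested mouse lung yields roughly ten to twenty million cells, of which perhaps one million are alveolar macrophages. Lymphocytes, including B1 cells, mostly wash off and are too scarce or loosely attached to dominate. But digestion also releases fibroblasts, monocytes, interstitial macrophages, and endothelial and epithelial cells, which together outnumber our targets several times over.

Two hours is enough for monocytes and many fibroblasts to attach. If just a tenth of roughly five million such cells stay, we have one for every two alveolar macrophages. We then allow 42 hours, during which fibroblasts can start dividing while the macrophages barely do. Fibroblasts respond strongly to 10 ng/ml TGF-β, and their vesicles can bind annexin V too, so they could supply much of the rise or of its suppression. Blanks and viability cannot tell us the source.

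So your labmate is right, and we could only say that resolvin halves the TGF-β-driven rise in annexin V-positive vesicles from adherent lung cells. To attribute it to alveolar macrophages, we should repeat with lavage cells, typically over 90% macrophages in healthy mice, or sort CD45-positive, CD11c-positive, Siglec-F-positive cells, and check purity at harvest.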